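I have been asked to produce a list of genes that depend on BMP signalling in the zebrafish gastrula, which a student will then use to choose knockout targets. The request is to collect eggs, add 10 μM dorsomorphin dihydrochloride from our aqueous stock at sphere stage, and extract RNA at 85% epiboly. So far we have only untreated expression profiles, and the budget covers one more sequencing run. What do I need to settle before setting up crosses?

My list can only be as good as the inhibition. Eggs dosed as collected are still in their chorions, where this treatment is reported to dorsalize much more weakly. Real BMP targets could look unchanged, and the student would never pursue them. So I must dechorionate before dosing.

At about 3 hours I will put both groups in 0.5 mg/mL pronase, stop when the first chorions collapse, and wash three times in E3. Treating controls identically keeps handling responses off my list. Naked embryos tear, so I need thin agarose coatings and a polished glass pipette.

At sphere, each dish gets 5 μL of 10 mM stock, or water, in 5 mL of E3, then goes into darkness at 28°C. Before paying for libraries, I want to see elongated siblings at early somite stages. I expect moderate dorsalization, so even then an unchanged gene could need some BMP.

The chorion effect is one laboratory's unquantified observation. I can check it cheaply by also giving drug or water to intact embryos from that clutch.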